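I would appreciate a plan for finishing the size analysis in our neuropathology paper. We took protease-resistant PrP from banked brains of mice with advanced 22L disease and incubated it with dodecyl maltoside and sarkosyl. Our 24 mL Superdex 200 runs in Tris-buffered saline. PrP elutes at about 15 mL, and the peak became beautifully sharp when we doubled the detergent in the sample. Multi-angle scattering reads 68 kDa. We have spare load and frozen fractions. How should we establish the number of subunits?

Start with the ultracentrifuge, because your particles are probably much larger than they look. In plain buffer, prions seem to bind the matrix and come off when the sample's micelles pass. Extra detergent can sharpen that misleading peak. Resistant particles from advanced disease are mostly hundreds of kilodaltons to several megadaltons, depending on the lab. Small oligomers can predominate in early infection or freshly amplified material. Experience elsewhere is mixed, so test this explanation on your preparation.

First, put the spare load and the 15 mL fraction on iodixanol velocity gradients, with monomer and size standards alongside. Include gradients containing detergent, and match sample density to the top layer to prevent concentration and reaggregation at the boundary. Small oligomers will barely leave the top. This result carries the most weight.

Second, inject your detergent mixture alone at the sample's concentration. If it reproduces the scattering peak, withdraw the 68 kDa protein mass. Estimate micelle concentration as (total detergent − critical micelle concentration) / aggregation number, in molar units. Micelles can outnumber protein particles ten thousandfold.

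Third, repeat the chromatography with and without both detergents in the running buffer. Assay from before the void to well beyond the micelles, naming fractions by volume alone. A move to roughly 9–13 mL points to adsorption, so don't assume reassembly.

Fourth, assay fractions before and after a 300 kDa filter. A steep loss supports large size, although membrane binding could contribute.

Fifth, estimate mass by spinning samples and standards without gradients at several forces, keeping time constant. Find the force that leaves the top of the supernatant half as concentrated as the bottom. Fit log mass against log force for the standards and extrapolate. Elongation and attached lipid probably bias this downward.

If sedimentation contradicts the column, publish its bound in place of a subunit count, together with source, disease stage and standards.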